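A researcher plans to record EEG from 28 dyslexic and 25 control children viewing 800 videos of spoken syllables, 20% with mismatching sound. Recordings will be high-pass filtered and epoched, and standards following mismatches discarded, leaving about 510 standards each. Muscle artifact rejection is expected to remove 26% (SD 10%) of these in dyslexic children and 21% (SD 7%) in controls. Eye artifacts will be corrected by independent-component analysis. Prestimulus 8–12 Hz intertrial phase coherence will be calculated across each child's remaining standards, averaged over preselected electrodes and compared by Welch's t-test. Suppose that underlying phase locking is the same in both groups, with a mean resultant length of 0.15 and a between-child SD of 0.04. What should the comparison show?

Intertrial phase coherence is calculated by representing each trial's phase as a unit vector, averaging the vectors and taking the length of the result. Random phases never cancel perfectly in a finite sample, so the estimate is biased upwards, and more so with fewer trials. Since the dyslexic children lose more trials, it is worth checking whether this could create a group difference.

They will retain about 510 × 0.74 = 377 trials on average, compared with 510 × 0.79 = 403 for controls. When true coherence R is well above the noise floor, as it is here, the bias with N trials is roughly 1/(4NR). For R = 0.15, this gives about 0.0044 in the dyslexic group and 0.0041 in controls, a difference of roughly 0.0003. Variation in rejection rates changes this very little. Even a child who lost 46% of trials, two standard deviations above the dyslexic mean, would keep about 275 and have a bias of only around 0.006.

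By comparison, the between-child SD gives a standard error for the group difference of 0.04 × √(1/28 + 1/25), or about 0.011, and measurement noise will raise this somewhat. The difference in bias is therefore at most about 3% of one standard error. Unequal rejection could matter if one group were left with only a few dozen trials, but with hundreds in both it is negligible. Welch's test also accommodates the unequal group sizes and any small difference in variance.

The comparison should show mean coherence of about 0.15 to 0.16 in both groups, with no significant difference. The observed means will typically differ by around 0.01, in either direction, and the chance of a false positive remains close to the nominal 5% at a threshold of 0.05.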